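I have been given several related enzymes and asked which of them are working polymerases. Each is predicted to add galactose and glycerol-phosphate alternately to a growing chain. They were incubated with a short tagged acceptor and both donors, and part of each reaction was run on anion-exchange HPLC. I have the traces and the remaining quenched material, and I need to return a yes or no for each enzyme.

The natural first move is to look for peaks after the acceptor, since every repeat adds a charge. That could make me reject a slow polymerase. Galactose moves a short chain earlier and glycerol-phosphate moves it later, so a product with five or more new repeats can sit almost on top of the starting peak.

I will make the calls from a 25% polyacrylamide gel. I will mix each sample with an equal volume of 2 M sucrose and load it alongside unreacted acceptor, a known active enzyme's products, and no-enzyme, no-acceptor and single-donor controls. I will image the tag if it fluoresces, then stain with Alcian blue and silver. A yes requires an acceptor-dependent ladder or smear that differs from both the acceptor and the single-transfer product. Before writing any no, I must see known short products separate from the acceptor.

HPLC remains useful for single transfers and longer polymer. The cancellation is documented for just one polymer family and column type, so I will inject those short standards too.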